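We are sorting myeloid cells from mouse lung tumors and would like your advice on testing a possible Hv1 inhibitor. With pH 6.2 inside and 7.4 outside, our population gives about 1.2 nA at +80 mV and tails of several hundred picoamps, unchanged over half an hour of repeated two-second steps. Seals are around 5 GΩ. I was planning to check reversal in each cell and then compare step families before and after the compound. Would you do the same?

Yes, use steps and tails. Reversal criteria become misleading when currents are below roughly 100 pA, because residual leak pulls tiny tails toward reversing at zero. Such cells, especially fragile ones, call for leak-corrected ramps. Yours give 1.2 nA throughout prolonged stepping, and their tails dwarf the roughly 14 pA of seal leak at −70 mV.

Confirm that reversal lies near −70 mV and follows bath pH. Then compare end-of-step currents at the drug plateau with baseline and time-matched vehicle, and recheck reversal for any change in internal pH.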